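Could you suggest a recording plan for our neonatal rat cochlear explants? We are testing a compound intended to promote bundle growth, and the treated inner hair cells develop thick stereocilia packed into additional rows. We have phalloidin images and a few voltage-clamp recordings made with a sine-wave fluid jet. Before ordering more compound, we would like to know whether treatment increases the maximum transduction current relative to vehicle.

Add an excitatory offset to your stimulus. Packed bundles can move poorly, and raising the sine wave may tear their rows apart before recruiting every channel. Either problem could hide a treatment effect.

1. Increase the sinusoid only until the current levels off, staying below drives that separate rows in pilot cells.
2. At that amplitude, try five cycles at 50 Hz, a 100 ms step toward the tallest row, and five identical cycles.
3. Pilot the second burst both after and during the offset, then fix the timing for both groups. If you hold the offset, verify that the negative half-cycle still closes the channels.
4. Start the step near a quarter of peak drive and enlarge it cautiously until the second response stops growing.
5. Report both mean peak-to-peak currents and R = second/first. Values above one suggest that the sinusoid missed current.

Compare the largest reproducible currents, excluding sweeps after damage and labeling unsaturated responses as lower bounds. These settings are unvalidated and support is limited to immature mouse cells, so check that your gain disappears without the step.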